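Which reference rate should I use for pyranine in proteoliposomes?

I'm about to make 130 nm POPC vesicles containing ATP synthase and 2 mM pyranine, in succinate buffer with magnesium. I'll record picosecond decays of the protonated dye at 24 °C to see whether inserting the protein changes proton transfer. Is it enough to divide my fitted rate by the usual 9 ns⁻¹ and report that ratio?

No. Even without protein, pyranine in these vesicles shows only about half that apparent rate, so your ratio would suggest inhibition where there may be none. The cause, membrane or internal solution, remains open, but the procedure is the same.

Make a matching batch without enzyme. After reconstitution, run both batches through Sephadex G-25, since untrapped dye masks the slower decay. Excite at 400 nm, detect at 470 nm, and fit each initial decay, allowing for the instrument response. Use the measured protein-free rate as your denominator.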